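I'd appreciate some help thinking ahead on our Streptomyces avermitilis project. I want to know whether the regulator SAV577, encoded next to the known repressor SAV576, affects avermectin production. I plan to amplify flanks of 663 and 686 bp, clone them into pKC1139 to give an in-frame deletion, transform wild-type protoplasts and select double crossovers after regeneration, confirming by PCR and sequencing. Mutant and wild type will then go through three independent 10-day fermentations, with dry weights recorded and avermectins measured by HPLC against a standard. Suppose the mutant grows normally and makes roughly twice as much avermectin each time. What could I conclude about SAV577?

Avermectin begins as acyl precursors, is assembled and modified into eight related compounds, and stays largely with the mycelium until it is extracted for HPLC. An apparent increase could therefore come from more biomass, better extraction or a shift into the particular peak measured. Normal dry weights exclude the first. The others would require about half the wild-type product to go uncounted while the mutant's was recovered, which is unlikely with the same solvent extraction of the mycelium and the avermectin peaks summed.

Further upstream, the extra flux could come from disturbing SAV576, since weakening that repressor would give a similar result. An in-frame deletion leaves no marker or foreign promoter, however, and sequencing across the flanks checks for local damage. Unless the deleted segment contains a control element for SAV576, which the locus map should help establish, little effect is expected.

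The remaining possibility is an unrelated change acquired during construction. Protoplast regeneration can produce rearrangements in the unstable Streptomyces chromosome, and these could redirect precursors from competing products. Local sequencing would miss them, and repeated fermentations of one clone would reproduce their effect. Yet such changes more often reduce production or alter growth and sporulation. A chance variant that doubles yield while growing normally is possible, but less likely than an effect of the regulator deliberately removed.

The reasonable conclusion is that SAV577 acts negatively on avermectin production, with its loss roughly doubling yield under these conditions without affecting growth. Restoring wild-type yield with a single integrated copy of SAV577, compared with empty vector, would make that attribution firm, and keeping a second independent deletion isolate is an inexpensive additional check. The result would not show whether SAV577 represses the ave genes directly, acts through SAV576 or changes precursor supply. Those questions need transcript and DNA-binding measurements.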